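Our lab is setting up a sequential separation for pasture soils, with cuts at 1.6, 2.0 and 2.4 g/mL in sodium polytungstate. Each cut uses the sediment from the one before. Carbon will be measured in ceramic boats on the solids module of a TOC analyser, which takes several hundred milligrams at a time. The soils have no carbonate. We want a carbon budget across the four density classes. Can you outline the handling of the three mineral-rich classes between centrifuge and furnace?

Take all three to the furnace without washing them. Extra density cuts and a different analyser leave the chemistry unchanged: concentrated brine holds sodium-coated particles together, and rinsing it away frees organic matter. For a single heavy fraction, the penalty for three rinses is of the order of a tenth of soil carbon. How that divides among several classes is not established, but you could find out by rinsing a duplicate set and measuring carbon in the washings.

First burn a boat of the reagent alone to make sure it contributes no carbon, and ask the operator about running salty solids. Test for nitrogen too if you will ever report it.

Remove as much liquid as possible from each class, then oven-dry it, with any transfer water, at roughly 50 °C to constant mass. Weigh before homogenising. Each class contributes its measured C multiplied by the ratio of its salt-laden mass to the dry soil you began with. The masses may sum to more than the original soil, which is expected. Judge the budget by carbon recovered against bulk soil.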